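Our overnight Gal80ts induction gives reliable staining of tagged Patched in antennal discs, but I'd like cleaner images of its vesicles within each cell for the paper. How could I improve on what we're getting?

I'd keep your overnight induction and start with the mounting and optics, since the staining already works and blur is usually what limits vesicle images.

1. Mount the discs flat, apical side towards a number 1.5 coverslip, with a thin spacer. Trim away the brain and mouth hooks so the tissue sits close to the glass, and use a high-index antifade mountant.
2. Use a 63x or 100x oil objective of about 1.4 NA, a pinhole of 1 Airy unit, 60 to 80 nm pixels and 0.2 µm steps. Average two to four times and keep the brightest vesicles below saturation.
3. Add a cell outline, such as E-cadherin apically, Dlg just below it, or phalloidin for the full depth. Scan channels sequentially, with Patched in green or orange for better resolution than far-red.
4. Deconvolve, then show single planes or projections of about 1 µm. Full projections pile up vesicles from different cells in this folded epithelium. Airyscan or similar is worth using if puncta still merge.
5. If there is haze outside the expression domain, try the primary at two and four times the dilution, spin the antibodies, and wash four times for 15 minutes. A labelled nanobody, if available for your tag, often penetrates more evenly.
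6. If the haze is a network within expressing cells, it is probably newly made Patched in the ER. Try 2 to 4 hours back at 18 °C before fixing, or induce at 27 °C to lower expression.

Fix promptly in fresh 4% methanol-free formaldehyde for 20 minutes at room temperature. If vesicles look ragged, compare 0.1% saponin with Triton, keeping it in all antibody and wash steps.

If neighbouring cells remain hard to separate, sparse flip-out clones with a membrane marker give the clearest single-cell views. A pulse of about two hours at 29 °C may also label isolated cells without new crosses. Follow it with about four hours at 18 °C, since the first puncta are likely to be ER. These are wing disc timings for Notch, so pilot them with your driver and Patched.

For the figure, pair an overview with an enlarged inset, and include a Rab5 or Rab7 co-stain if you want to call the puncta endosomes.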